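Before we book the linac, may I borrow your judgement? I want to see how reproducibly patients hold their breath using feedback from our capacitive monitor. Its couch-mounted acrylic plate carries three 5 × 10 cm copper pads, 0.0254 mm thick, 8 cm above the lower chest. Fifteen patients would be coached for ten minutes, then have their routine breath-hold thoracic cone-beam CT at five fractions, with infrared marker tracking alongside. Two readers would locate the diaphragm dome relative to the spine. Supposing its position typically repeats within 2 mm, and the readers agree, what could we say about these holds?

Let's lie on the couch with our patient. We've been coached, waited through setup, and now breathe in to the feedback target. A thoracic cone-beam scan often takes about a minute, so we may need two or three holds, tiring a little as we go. Are we still holding properly while the projections are collected? If we sagged or returned to different levels, the dome would blur or double. Shifts of several millimetres should show in the images, and the infrared trace will reveal surface drift or breathing with the beam on. These are also the routine holds we want to characterise.

Meanwhile, X-rays cross the copper above us, and metal suggests streaks. But 0.0254 mm of copper removes roughly 3–5% of the beam at these energies, about as much as 2 mm of tissue. Rays passing almost edge-on lose more, but the resulting streaks lie mainly in the plane of the pads, 8 cm outside the chest. To mislead us, they would have to displace the strong lung–diaphragm boundary or the vertebral edges by millimetres, which is very unlikely.

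We could therefore say that, with coaching and capacitive feedback, these patients typically reproduced their diaphragm position to within about 2 mm across five fractions. Measuring against the spine removes couch setup shifts, so this is real evidence of internal reproducibility. It describes the position averaged over each scan, and doesn't establish tumour position or how much the feedback adds to coaching alone. For the question you're asking, we can book the linac.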